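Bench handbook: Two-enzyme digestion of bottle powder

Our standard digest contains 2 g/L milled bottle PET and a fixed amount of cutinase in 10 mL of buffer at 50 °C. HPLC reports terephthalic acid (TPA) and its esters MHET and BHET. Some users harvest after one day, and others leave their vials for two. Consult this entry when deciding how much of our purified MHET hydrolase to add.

1. Test MHET hydrolase-to-cutinase molar ratios of 0, 1:6, 1:3, 1:2 and 1:1, because even small additions can slow digestion.
2. Sample every 12 hours through at least 48, because interference can start immediately, whereas inhibition relief comes late.
3. Calculate conversion as 192.2 g/mol × total product moles / initial PET mass, since purer TPA can hide slower breakdown.
4. Choose against the zero-dose control at your harvest time. Conversion may decline with dose at 24 hours yet peak mid-range around 48.
5. Repeat independently, because this pattern varies among labs.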